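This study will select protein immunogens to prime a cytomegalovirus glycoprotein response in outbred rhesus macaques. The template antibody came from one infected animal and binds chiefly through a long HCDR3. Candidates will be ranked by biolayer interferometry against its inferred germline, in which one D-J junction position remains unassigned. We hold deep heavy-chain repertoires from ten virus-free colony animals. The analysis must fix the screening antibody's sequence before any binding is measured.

**Rationale.** The construct must represent precursors common among the animals to be vaccinated. Lineage inference describes only the source animal's rearrangement, and retaining its mature residue could overstate binding.

**Search.** We will revert clearly templated residues using macaque D and J genes. The query will extend from the D motif to the anchored HCDR3 end with unchanged spacing. It will accept any amino acid at the unassigned position and either germline or mature residues at mutated D positions. The V-D junction will be unconstrained. We will examine the template's loop length first and add neighboring lengths if needed, since matches may be rarer than one per million sequences.

**Decision.** Each clonotype will count once per animal. We will divide each residue's count by total matches and select the most frequent, even if it is neither mature nor D-encoded or is expected to reduce binding.

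**Checks.** We will repeat the tally without each animal in turn and report sparse, close or unstable results as uncertain. Evidence for this approach is thin and comes from human data, so selected immunogens will also be tested against diverse natural macaque junctions.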